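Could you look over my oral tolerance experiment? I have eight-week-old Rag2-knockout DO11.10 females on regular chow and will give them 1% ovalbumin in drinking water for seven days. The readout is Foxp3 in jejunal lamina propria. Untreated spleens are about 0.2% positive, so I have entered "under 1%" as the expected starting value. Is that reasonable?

Measure untreated jejunum first, because your estimate could be over tenfold too low. Without ovalbumin, these mice can exceed the wild-type gut Treg frequency of roughly 10–30%, despite having essentially no thymic and few splenic Tregs. Labs differ on this, so check your colony.

Include ovalbumin-free littermates for every tissue and diet, recording counts and percentages. Purified casein diet, ideally begun before weaning, should lower the background but leave some. Stain the thymus directly, since these gut cells can look thymus-derived by Helios, Neuropilin-1 and DNA demethylation.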